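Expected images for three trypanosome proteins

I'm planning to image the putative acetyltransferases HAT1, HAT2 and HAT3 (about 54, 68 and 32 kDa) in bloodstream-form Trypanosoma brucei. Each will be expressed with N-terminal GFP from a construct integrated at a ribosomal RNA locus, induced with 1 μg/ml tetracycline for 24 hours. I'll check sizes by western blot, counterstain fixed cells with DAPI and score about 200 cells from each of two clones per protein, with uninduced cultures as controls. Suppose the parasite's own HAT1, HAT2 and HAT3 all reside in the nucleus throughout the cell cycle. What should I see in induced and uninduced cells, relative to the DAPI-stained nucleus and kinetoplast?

Let's draw the cell first, with a large DAPI-stained nucleus near the middle and a small kinetoplast dot towards the posterior. The kinetoplast divides first, so we will meet cells with one of each, then two kinetoplasts and one nucleus, then two of each. Mitosis is closed, so nuclear proteins need not disperse during division.

Now we add GFP, about 27 kDa, giving fusions of roughly 81, 95 and 59 kDa. Could the tag send them elsewhere? It would have to mask an import signal or disrupt binding to a partner that carries them in. Nuclear import handles much larger cargo, and its signals generally don't require a free N-terminus. An N-terminal tag can block mitochondrial or secretory targeting, but we are supposing that these proteins are nuclear. Mistargeting is therefore unlikely.

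What about expression from the ribosomal locus? We may make more protein than the cell normally does, which could blur subnuclear detail or add some cytoplasmic haze. To erase nuclear enrichment, we would have to overwhelm import or retention, and nothing here particularly suggests that. Cleaved GFP could also give a haze, but our western would reveal it near 27 kDa.

So, after induction, we expect all three fusions to give green fluorescence within the nucleus, overlapping nuclear DAPI although not necessarily matching its texture, with no enrichment at the kinetoplast. The signal should follow the elongating nucleus in mitosis and appear in both nuclei afterwards. Brightness may vary between cells and clones, with some cells too dim to score, but the location should agree. Uninduced cells should show the same DAPI patterns with only background fluorescence, or at most a faint nuclear signal from leaky expression, because their native HATs carry no GFP.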